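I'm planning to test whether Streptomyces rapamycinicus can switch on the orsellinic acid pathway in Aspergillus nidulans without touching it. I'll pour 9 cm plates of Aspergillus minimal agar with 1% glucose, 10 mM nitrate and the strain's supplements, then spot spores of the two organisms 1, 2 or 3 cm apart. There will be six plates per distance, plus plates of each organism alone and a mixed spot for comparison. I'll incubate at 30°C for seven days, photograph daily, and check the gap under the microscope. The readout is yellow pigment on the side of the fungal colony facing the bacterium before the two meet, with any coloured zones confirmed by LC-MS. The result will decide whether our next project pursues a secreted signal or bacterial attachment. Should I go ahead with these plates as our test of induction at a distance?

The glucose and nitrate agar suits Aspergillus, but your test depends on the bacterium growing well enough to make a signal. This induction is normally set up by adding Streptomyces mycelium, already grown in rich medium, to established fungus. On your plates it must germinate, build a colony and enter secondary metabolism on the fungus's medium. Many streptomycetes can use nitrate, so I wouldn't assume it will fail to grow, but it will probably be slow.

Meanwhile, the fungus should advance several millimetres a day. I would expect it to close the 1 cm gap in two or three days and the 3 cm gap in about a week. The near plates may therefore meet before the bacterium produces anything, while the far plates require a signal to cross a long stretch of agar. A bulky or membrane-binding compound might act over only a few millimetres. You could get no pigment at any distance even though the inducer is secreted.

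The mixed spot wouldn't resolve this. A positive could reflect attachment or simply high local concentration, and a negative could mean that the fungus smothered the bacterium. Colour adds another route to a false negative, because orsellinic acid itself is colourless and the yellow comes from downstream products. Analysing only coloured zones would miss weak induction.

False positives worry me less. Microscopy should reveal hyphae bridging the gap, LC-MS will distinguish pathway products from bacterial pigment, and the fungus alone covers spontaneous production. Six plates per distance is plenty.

That leaves the question of whether the fungus could grow too well for this test. With 1% glucose and nitrate everywhere, its facing edge will be backed by dense mycelium. If those cells take up or bind a scarce inducer, each may receive too little to respond. Even a thriving bacterium could then appear to need attachment, so I would not use these plates to choose the project.

Feeding the organisms separately addresses both this risk and the slow bacterium. Make the bulk agar from mineral salts without added carbon or nitrogen. Grow the Streptomyces on an inset plug of rich medium, and the Aspergillus on a plug of your supplemented minimal medium, at the three separations you planned. Only sparse hyphae should extend across the gap, giving a weak signal much less biomass to act on.

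Include the fungus opposite a sterile rich plug to exclude pigment caused by starvation or the medium, and analyse the facing mycelium even if it is pale. Induction there before contact would justify pursuing a secreted signal.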